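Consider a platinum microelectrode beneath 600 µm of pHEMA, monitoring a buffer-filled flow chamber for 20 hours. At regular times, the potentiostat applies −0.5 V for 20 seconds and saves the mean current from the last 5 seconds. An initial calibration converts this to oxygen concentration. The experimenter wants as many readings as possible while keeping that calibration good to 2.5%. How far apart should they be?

The current magnitude is I = SC, where S is sensitivity and C is oxygen concentration. Resting for a few minutes restores C near the electrode. It does not ensure constant S, which can creep upward with pulsing, for reasons that remain unproven.

Suppose each pulse adds k percent of the original sensitivity S₀. After N pulses,

I = S₀C(1 + kN/100).

A run of length T at interval Δ contains N = T/Δ pulses, so oxygen is eventually overstated by kT/Δ percent. Keeping this within E requires

Δ ≥ kT/E.

With k near 0.1, a day costs roughly 70% at 2-minute intervals but only a few percent hourly. Here, Δ ≥ 0.1 × 1,200 / 2.5 = 48 minutes, allowing 25 pulses.

At constant C, the same model gives k = 100 × slope × Δ / I₀, using the slope of magnitude against time and the initial magnitude I₀. Equal gain per pulse is only weakly established, so test it. Run three sensors at 48 minutes and three hourly for 20 hours in thermostatted, air-saturated, protein-free buffer. Compare their k values, then recalculate Δ.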